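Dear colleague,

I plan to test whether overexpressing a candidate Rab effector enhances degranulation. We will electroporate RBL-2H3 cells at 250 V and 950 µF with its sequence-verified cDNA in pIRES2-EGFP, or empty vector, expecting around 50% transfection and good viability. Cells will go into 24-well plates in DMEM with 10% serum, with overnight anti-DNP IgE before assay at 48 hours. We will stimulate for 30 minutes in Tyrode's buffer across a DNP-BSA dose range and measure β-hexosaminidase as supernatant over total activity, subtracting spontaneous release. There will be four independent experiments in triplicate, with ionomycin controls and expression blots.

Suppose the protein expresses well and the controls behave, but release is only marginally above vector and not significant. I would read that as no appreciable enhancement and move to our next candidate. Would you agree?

The β-hexosaminidase in each well comes from every cell present, so the question is how much of the final percentage reflects cells carrying the effector. Serum can contribute enzyme activity, but changing into Tyrode's buffer removes most of it. Leakage from injured cells is largely covered by subtracting spontaneous release, while dividing by total activity corrects for cell number. Saturating stimulation could conceal enhancement, although the antigen dose range guards against that.

The more serious difficulty is that only about half the cells are expected to be transfected, and nothing selects them before the assay. The remainder contribute to both supernatant and total activity while responding normally. As a rough illustration, if the effector raised release from 30% to 39% in expressing cells, the well would read about 34.5%. A 30% enhancement would then appear as fewer than five percentage points, which could easily fail to reach significance across four separate electroporations.

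The dilution could also be worse than twofold. By 48 hours, cells that took up little plasmid may have outgrown heavily loaded ones, and some positive cells will express too little protein to matter. Strong expressers may also detach preferentially during washing. A convincing blot does not resolve this, because a minority of cells can supply a strong band. Ionomycin confirms that the population can secrete, but its signal is averaged over the same mixture. A marginal increase is therefore compatible both with an inactive candidate and with a worthwhile effect confined to expressing cells.

It is fairly certain that this result would leave a substantial risk of a false negative, so the candidate should not yet be dropped. The one change needed is to sort EGFP-positive cells from both the effector and vector groups at about 24 hours, then replate, sensitise and assay them as planned. If the confidence interval in those enriched populations excludes an enhancement large enough to matter, moving to the next candidate would be well justified.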